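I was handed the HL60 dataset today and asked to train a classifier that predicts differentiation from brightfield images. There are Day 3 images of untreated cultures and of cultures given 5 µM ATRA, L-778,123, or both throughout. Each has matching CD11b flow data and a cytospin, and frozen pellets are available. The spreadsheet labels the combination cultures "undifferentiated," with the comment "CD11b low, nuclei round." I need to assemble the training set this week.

My model will inherit any mistake in those labels, and I doubt that one. Cells kept in L-778,123 can lack surface CD11b and lobes while differentiating, so the cytospin does not independently support the flow result.

I'll hold those images back and request RT-qPCR on the pellets for ITGAM, ITGB2 and JAML. After checking reference stability, I'll compute 2^(−ΔΔCt), where ΔΔCt is the sample's target-minus-reference Ct less the untreated equivalent. If the combination follows ATRA alone and sits well above untreated and drug-only cells, its label becomes "differentiating." It keeps the old label only if induction fails in viable cells. There is no validated threshold, so borderline cases need independent repeats.

RNA won't tell me whether these cells can function. I'll also ask for fresh ATRA cultures with drug or vehicle, washed free of both agents at 24 hours, and look for surface CD11b and respiratory burst on Day 3. The drug-exposed nuclei will probably stay round, so shape gets its own column. Otherwise I could be teaching the model that round always means immature.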